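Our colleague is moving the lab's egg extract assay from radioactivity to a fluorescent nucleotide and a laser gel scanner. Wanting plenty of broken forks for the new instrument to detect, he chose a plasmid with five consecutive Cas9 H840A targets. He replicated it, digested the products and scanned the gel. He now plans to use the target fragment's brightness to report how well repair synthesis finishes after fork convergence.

Repeat the assay with a single Cas9 target. Five consecutive targets increase breakage but can prevent detectable completion, whichever instrument reads the gel. Persistent Cas9 binding is suspected, though not established.

Estimate collapse from early, undigested linear (L) and circular (C) monomers as f = 2L/(L + C). Normalize the target fragment to a reference fragment and a nuclease-dead control. Across roughly six replicates, ask whether it exceeds 1 − f/2 after correcting for replication efficiency. If the scanner needs a larger difference, use enzyme-free tandem nicks kept open by flanking Tet repressor.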